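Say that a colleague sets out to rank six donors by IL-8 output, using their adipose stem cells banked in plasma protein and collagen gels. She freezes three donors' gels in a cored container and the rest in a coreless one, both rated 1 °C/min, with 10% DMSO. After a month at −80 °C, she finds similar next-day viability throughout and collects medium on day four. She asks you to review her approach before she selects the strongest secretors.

Her ranking confounds donor with container. Despite matching ratings, cooling times can differ about threefold, and gels from the faster container can yield roughly a quarter of the IL-8 by day four, with more death, after looking equally viable initially. Cooling speed is only a possible cause.

She should log a dummy vial in each loaded container, expecting around 30 minutes from −10 to −40 °C. She should then split one donor's batch between them and follow viability, growth and secretion through 96 hours against unfrozen gels. Before ranking donors, she should bank all six in one container that gives good recovery.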